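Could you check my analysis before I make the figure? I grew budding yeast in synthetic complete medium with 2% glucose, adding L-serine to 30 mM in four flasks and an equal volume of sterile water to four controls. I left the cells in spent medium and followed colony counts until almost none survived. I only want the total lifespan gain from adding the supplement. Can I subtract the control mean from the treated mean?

Yes, go ahead. That subtraction can understate the gain when the controls receive high-dose D-serine, which can prolong survival itself. Your controls received water, so they already provide the untreated baseline you need.

Calculate a mean lifespan from each flask's survival curve, average within each group, and subtract control from treated. Give a Welch confidence interval, treating the flasks as independent replicates. Plot both survival curves and describe the difference as the total effect of adding 30 mM L-serine to this strain in this medium.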